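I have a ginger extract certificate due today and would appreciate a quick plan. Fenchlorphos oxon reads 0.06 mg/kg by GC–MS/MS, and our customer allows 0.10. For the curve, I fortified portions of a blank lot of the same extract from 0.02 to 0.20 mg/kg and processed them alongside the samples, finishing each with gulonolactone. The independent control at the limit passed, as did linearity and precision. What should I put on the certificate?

Put down 0.06 mg/kg, which meets the customer's specification. This oxon can be underestimated by around half when herbal samples containing gulonolactone are read against standards in clean solvent. Your calibrators went through the whole procedure in the same ginger extract, so they share any suppression or preparation loss with the samples, and the curve already accounts for both. Take the value directly from that curve, file the passing control with it, and issue the certificate under your usual uncertainty policy. No doubling or extra injection is needed.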